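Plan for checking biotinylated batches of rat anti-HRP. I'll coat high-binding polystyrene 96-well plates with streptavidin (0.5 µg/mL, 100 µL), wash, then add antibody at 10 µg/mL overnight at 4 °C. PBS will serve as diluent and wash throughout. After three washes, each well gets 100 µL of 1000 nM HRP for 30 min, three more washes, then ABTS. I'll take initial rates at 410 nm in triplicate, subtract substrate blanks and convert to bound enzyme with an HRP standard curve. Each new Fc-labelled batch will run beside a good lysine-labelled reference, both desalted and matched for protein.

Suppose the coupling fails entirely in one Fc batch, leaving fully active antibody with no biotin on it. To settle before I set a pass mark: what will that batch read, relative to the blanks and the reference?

The comparison only reports biotin if antibody cannot stay in the well without it, so the state of the plastic matters. Your coat supplies at most 50 ng of streptavidin per well, whereas high-binding polystyrene holds roughly 400 ng or more of protein over that area. Most of the surface remains free, and there is no blocker or detergent at any step. Adding 1 µg of IgG in PBS overnight is then a standard passive coating procedure. A few hundred nanograms will probably adsorb with or without biotin, and PBS will not wash it off.

Only a fraction of that antibody will remain active, but the same sparse streptavidin layer can anchor only around 100 ng, as a rough estimate. The two routes are therefore of similar magnitude, and 1000 nM HRP should fill the working sites from either. The substrate blanks contain no antibody, so subtraction removes none of this. Running the reference alongside does not rescue the test, because both samples share a large signal that is independent of biotin.

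HRP itself, at about 44 µg/mL, could also stick to the plastic. The overnight IgG coat will partly block it, so I expect this to be the smaller contribution, though it also raises the failed batch's reading.

I would expect the failed batch to read far above the blanks and in the same range as the reference, possibly somewhat lower, so it could easily pass. Before setting a pass mark, coat with more streptavidin (about 5 µg/mL), block with biotin-free BSA, and include 0.05% Tween 20 in the washes and subsequent diluents. Titrate the antibody below saturation so that partial labelling can show. Then run unbiotinylated anti-HRP and wells pretreated with free biotin, confirm that both approach the no-antibody wells given HRP, and set the mark between that background and the reference.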